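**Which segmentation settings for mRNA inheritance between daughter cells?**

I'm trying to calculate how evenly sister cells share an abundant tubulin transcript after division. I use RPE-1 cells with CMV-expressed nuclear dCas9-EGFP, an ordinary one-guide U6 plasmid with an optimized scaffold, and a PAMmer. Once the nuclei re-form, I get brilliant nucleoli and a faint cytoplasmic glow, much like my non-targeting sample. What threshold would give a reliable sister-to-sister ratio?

Any threshold would currently measure how sisters share background protein. Bright nucleoli suggest that your dCas9 far outnumbers its guide, which an optimized scaffold may not fix.

Keep the spacer and repeat the entire cassette, from U6 promoter through terminator, three to six times in one plasmid. More loaded protein can then accompany the transcript outward. Where possible, use low, doxycycline-induced dCas9 expression to suppress the glow.

Shortage is only inferred from localization, so check that cytoplasmic signal grows with cassette number, exceeds copy-matched controls and overlaps smFISH before comparing sisters.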